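When does a signal stop belonging to its source? I have been reading about nanovials, tiny open particles that each hold one cell and catch the antibody it secretes. During loading they all share the same liquid, so stray antibody lands on other cells' particles, and cells that secrete none look productive.

My other reading concerned probes that mark zinc-bound cysteines in proteins. The probe hangs on by an exchangeable disulfide bond, which free thiols can attack, releasing it or passing it to another subunit. The true target then looks faint, and its partner looks labelled.

The mechanisms differ, but each signal remains detectable after leaving the thing it was meant to identify.

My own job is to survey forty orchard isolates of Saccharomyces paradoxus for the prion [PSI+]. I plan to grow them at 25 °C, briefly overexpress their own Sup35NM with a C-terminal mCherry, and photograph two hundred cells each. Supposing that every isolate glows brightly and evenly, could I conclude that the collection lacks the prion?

I would be trusting the colour to stay with Sup35NM, just as the antibody was trusted to stay with its cell and the probe with its subunit. If the fusion is cut, glowing pieces could fill the cytoplasm while aggregates go unmarked. I would overestimate the soluble protein and might dismiss real carriers. In this species, that is only a suspicion.

In S. cerevisiae, however, diffuse Sup35NM-mCherry plainly fails to establish [psi-]. Known [PSI+] strains usually look the same, probably because of such fragments. Stray antibody can be intercepted and thiols capped, but the protease here is unknown, and neither deleting PEP4 nor inhibiting the proteasome restores foci.

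So I will change to Sup35NM-GFP, or Sup35NM-TagRFP-T if I need red. I will induce known positive and negative strains alongside the isolates, and confirm calls by looking for SDS-resistant Sup35 on semi-denaturing agarose gels. No image counts as negative until the same construct shows existing aggregates in a known positive.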